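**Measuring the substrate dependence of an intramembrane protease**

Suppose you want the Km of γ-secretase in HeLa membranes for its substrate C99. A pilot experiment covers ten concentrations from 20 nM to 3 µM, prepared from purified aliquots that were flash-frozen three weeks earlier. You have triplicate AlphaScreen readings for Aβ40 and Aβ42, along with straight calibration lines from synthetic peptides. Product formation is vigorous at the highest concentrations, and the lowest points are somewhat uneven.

The most important choice for the definitive experiment is to use C99 immediately after purification. Frozen material, particularly beyond a week at −80°C, can remain highly active at saturation yet produce scatter, lags or steps in the region that determines Km.

The likely explanation is that Aβ aggregates, perhaps with C99. Donor and acceptor beads then bind different molecules in one cluster, exaggerating the signal most when product is scarce. Synthetic peptides do not reproduce this behavior, so good calibration offers no reassurance.

1. Purify C99 for each run. Plan to start all conditions together as soon as it is eluted, neutralized and quantified.
2. During purification, solubilize the membranes in freshly made 1% CHAPSO, dilute, and preincubate at 37°C for two to three hours to raise activity.
3. Run the reactions at 0.25% CHAPSO. Choose their duration from a time course, allowing for initial delays of about 10 minutes for Aβ40 and 30 for Aβ42. Read promptly, as aggregation increases with time.
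4. Dilute samples to below 5 nM C99, which competes for the N-terminal antibody, and match the standards. If Aβ would fall beneath the linear range of roughly 0.25–20 nM, dilute less and calibrate at that C99 concentration.
5. Serially dilute actual reactions, especially those with little substrate. Calculated concentration times dilution factor must remain constant within replicate error. If no range passes, begin again with fresh C99.
6. Fit validated rates to v = Vmax[S]/(Km + [S]). Report an apparent Km for each product, because the Aβ40 share declines as substrate rises. Consider cooperativity only if lags or steps recur with fresh material.

The storage effect is a qualitative observation from one laboratory, and the size and direction of the Km error are unknown. One week is not a proven safe limit, so apply step 5 before trusting any frozen stock.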